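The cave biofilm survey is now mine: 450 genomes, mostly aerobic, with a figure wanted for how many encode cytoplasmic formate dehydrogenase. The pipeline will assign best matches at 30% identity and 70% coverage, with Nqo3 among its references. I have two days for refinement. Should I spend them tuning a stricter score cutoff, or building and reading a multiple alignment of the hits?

A cutoff helps if the thing I care about moves the score. But what separates a catalyst from a cofactor-free cousin may be a single side chain, and the score is dominated by everything they still have in common.

Nqo3 has the same fold and N-terminal iron-sulfur domains as my enzyme, and most of these aerobes probably have it in complex I. Tightening the threshold might discard divergent real enzymes while leaving strong Nqo3 matches in place. I could end up with a smaller number that still counted the wrong genomes. Nor can I rely on the Nqo3 references to draw those hits away, since best matching mislabels them anyway.

The alignment gets the two days, then, and even the top scorers go in. I'll translate from DNA so that selenocysteine isn't taken for a stop. I'll anchor the metal-ligand column on an enzyme of known structure, staying clear of the iron-sulfur cysteines, and require cysteine or selenocysteine. Complex I genes beside the rejects would support those calls. Then I'll recount carriers out of 450, with and without unresolved sequences, and record the share of hits removed.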